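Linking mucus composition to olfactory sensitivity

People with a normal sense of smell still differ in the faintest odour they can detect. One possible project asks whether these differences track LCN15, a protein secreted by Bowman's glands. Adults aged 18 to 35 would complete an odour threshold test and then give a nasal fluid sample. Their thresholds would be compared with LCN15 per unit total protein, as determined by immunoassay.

Collection has a large effect on this ratio. In young, normally smelling adults, it is about an order of magnitude higher in a head-down lavage than in fluid from a sponge set in the olfactory cleft. The sponge offers exact placement and much more concentrated protein, but LCN15 makes up less of that protein. At an ELISA dilution suited to lavage, sponge samples can fall beneath the standard curve, leaving those participants impossible to rank.

After threshold testing, the participant lies face down with knees tucked under and forehead on the floor. One nostril receives 1 mL of saline at 37 °C, which stays for 1 minute and is collected on standing. The sample is frozen in liquid nitrogen and kept at −80 °C. For ELISA, it is adjusted to 2.5 µg/mL total protein, and the LCN15 reading is divided by that concentration.

A broad spread is normal, so low values alone do not indicate faulty technique. The project should use lavage for everyone and include the low values when testing the association with threshold.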